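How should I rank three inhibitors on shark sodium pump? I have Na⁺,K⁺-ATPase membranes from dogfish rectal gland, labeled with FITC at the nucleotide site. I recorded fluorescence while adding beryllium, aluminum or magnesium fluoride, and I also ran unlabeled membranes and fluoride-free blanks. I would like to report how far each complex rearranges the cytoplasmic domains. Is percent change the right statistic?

Yes, but drop the aluminum trace first. Aluminum fluoride can quench FITC strongly and nonspecifically, burying conformational signals of less than a tenth of baseline. Your controls cannot catch this, because one lacks dye and the other lacks the complex. Examine that state structurally.

Anchor the other two to true E2P. Using separate potassium-free samples, add 5 mM MgCl₂ with 5 mM phosphate for the reference, 1 mM BeSO₄ with 4 mM NaF, or 5 mM MgCl₂ with 10 mM NaF. Correct for dilution and drift, then compare the sign and size of 100 × (plateau − baseline)/baseline. On the gastric proton pump, phosphate and beryllium fluoride brighten the dye, while magnesium fluoride dims it.

The evidence for quenching also comes from that pump, and its chemistry is unproven, so check your own system. Add each complete mixture to free dye and to denatured labeled membranes while monitoring pH. Aluminum belongs in your ranking only if neither responds at a fully inhibitory concentration.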